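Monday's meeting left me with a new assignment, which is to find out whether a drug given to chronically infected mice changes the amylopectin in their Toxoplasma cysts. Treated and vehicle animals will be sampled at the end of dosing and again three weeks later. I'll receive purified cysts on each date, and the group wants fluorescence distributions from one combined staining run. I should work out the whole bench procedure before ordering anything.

The choice that matters most comes on harvest day. Methanol at −20 °C appeals to me as a way of locking carbohydrate in, but that logic belongs to soluble glycogen. These granules don't dissolve in water, and cysts fixed and banked in methanol give a subdued periodic acid–Schiff (PAS) signal. Trends should remain, but even my vehicle cysts would look short of amylopectin.

1. I'll deposit the cysts and fix them for 30 minutes with 4% paraformaldehyde in phosphate-buffered saline (PBS).
2. Both harvests will sit in PBS at 4 °C. I won't transfer them to methanol afterward, since that combination is untested.
3. On spare slides, I'll pilot Schiff reagent at 1:4, 1:10 and 1:20 for dynamic range.
4. Before staining, one slide gets 10–25 units of amyloglucosidase in pH 4.6 citrate buffer overnight at room temperature. It should lose most of its signal relative to a buffer-only partner.
5. After three tap-water washes, I'll apply 0.5% periodic acid for exactly 5 minutes.
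6. Schiff reagent follows, at 1:10 in tap water unless the pilot disagrees, for exactly 10 minutes in the dark. Then come ten tap-water washes.
7. I'll mark the walls with fluorescein-conjugated Dolichos lectin.
8. I'll capture central optical sections of about 30 random cysts per condition in the red channel, at one exposure that leaves the brightest unsaturated.
9. I'll bin pixels as background, low, intermediate or high, starting with 8-bit cutoffs of 10, 25 and 50. After tuning these to my histograms, I'll keep them constant and divide each bin's count by the cyst's total.

Nuclear counts, antibodies and red mitochondrial dyes need their own slides, since PAS interferes with all three.

The case against methanol is only qualitative, and PBS has no proven time limit. Slide age could masquerade as recovery from the drug, so I'll also compare one preparation after a day and after three weeks in storage.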